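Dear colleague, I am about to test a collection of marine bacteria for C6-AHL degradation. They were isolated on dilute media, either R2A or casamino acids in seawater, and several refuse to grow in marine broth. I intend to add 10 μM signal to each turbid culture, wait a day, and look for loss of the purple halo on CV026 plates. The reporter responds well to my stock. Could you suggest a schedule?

I would make one change first: incubate the AHL with pelleted cells in phosphate-buffered saline (PBS). Both your media can erase the halo with no bacteria present, so your whole collection could score positive.

Beforehand, hold 10 μM C6-AHL in sterile PBS for 24 hours at 30°C and make sure it still turns CV026 strongly purple. Test your media alongside it, as the effect is not established for every recipe. You can skip the transfer for any medium that keeps a strong halo.

On day one, start the isolates in their preferred media.

On day two, or once they are turbid, pellet 0.5 mL of each, draw off all the medium, and wash with PBS. Take the cells up in 0.5 mL of PBS containing 10 μM signal and shake overnight at 30°C. Include cell-free tubes with and without signal.

On day three, verify a pH below 7.5 and load the supernatants onto CV026.

On day four, score halo loss, provided the incubated signal control is purple. Follow up candidates with heat-killed cells and mass spectrometry.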